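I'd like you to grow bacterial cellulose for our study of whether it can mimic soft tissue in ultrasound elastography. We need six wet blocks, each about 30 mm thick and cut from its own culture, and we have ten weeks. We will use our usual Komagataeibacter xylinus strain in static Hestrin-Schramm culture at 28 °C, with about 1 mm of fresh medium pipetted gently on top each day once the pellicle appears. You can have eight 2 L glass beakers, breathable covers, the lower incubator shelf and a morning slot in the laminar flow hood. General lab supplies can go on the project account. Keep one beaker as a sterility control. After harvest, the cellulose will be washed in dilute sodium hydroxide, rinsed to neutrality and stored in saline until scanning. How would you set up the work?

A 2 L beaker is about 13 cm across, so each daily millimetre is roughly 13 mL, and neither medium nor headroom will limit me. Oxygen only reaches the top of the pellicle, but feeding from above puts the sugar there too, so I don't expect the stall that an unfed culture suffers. What keeps that top at the surface through forty additions, though? Nothing holds the mat up, and if it settles beneath a feed, a new one could start above it. Whether a millimetre is enough to cause this can't be calculated from the recipe. Limited experimental evidence suggests that even such small feeds tend to produce a new, unbonded sheet every few days. The remedy is equally empirical: cellulose grips mesh with openings near 1 mm, but merely rests on much finer mesh.

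I'll therefore hang level, rigid, 1 mm stainless steel mesh in all eight beakers, autoclave them, and fill until the meniscus meets the mesh, inoculating seven. Once the first pellicles have grown into it, I'll feed 13 mL daily and look through the glass for liquid gaps, checking attachment if any appear. I'll aim to peel off slabs just over 30 mm by week seven, leaving time to wash them and cut six blocks.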